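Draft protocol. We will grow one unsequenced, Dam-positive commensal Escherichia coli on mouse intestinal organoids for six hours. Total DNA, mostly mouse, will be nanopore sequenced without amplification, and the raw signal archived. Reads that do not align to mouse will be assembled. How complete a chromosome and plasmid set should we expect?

Comments. The bacterial input is defined by what is left over. Leftovers collect everything unexplained, and so exaggerate the component they are named for. Acid output credited to cells' sugar breakdown, for instance, partly persists without sugar, probably through measurement error or another acid source.

Your leftovers probably include mouse repeats and poor reads. With human cells, expect inflated depth, tangled contigs and false plasmids. With mouse, suspect the same. Unaligned does not mean bacterial, so also require Dam's 6-methyladenine, which mammals lack and which can be called without a bacterial reference.

1. Basecall with a 6-methyladenine model, keeping the MM and ML tags.
2. Provisionally keep unaligned reads with at least three confidently called Dam sites, half or more methylated.
3. Assemble these, and compare with the unfiltered assembly for repeat-derived plasmids.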